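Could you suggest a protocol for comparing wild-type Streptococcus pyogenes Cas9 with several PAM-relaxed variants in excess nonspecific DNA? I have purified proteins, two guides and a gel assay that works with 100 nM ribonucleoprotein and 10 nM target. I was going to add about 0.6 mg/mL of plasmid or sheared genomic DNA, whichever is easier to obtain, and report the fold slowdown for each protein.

Your choice of DNA could decide whether you get a measurement at all. At that concentration, expect plasmid to slow wild-type a few fold and relaxed variants by tens to hundreds of fold. The same mass of sheared genomic DNA can leave the variants at baseline. Wild-type may keep nearly the fast-phase rate it has in plasmid while its amplitude drops to roughly 20%, so fold slowdown alone would miss most of the damage.

1. Mix each enzyme with equimolar target and read the active fraction from the endpoint. It may be half or less, which leaves less spare enzyme than you think.
2. Give each competitor its own titration, at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. This step matters most. Include the lowest dose, which can already slow relaxed variants around tenfold with plasmid.
3. Combine target and competitor first, then start with ribonucleoprotein.
4. Withdraw samples from the first seconds out to two hours. A low plateau can form quickly. If nothing appears, reduce the competitor before lengthening the run.
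5. Calculate Y as cleaved target over total target, and fit Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)). Use a single exponential if the slow phase is not resolved. Keep the amplitudes free, and never rescale the last point to 100%.
6. Report amplitude and rate with the competitor's identity and dose. Give detection limits for flat curves, and compare rates at a dose where every protein cuts measurably.
7. Repeat with your second guide, and run a gel shift with catalytically inactive enzyme. Less bound target in the presence of competitor supports sequestration.

Why the sheared material is stronger remains unsettled. These rough sizes rest on one plasmid and commercial salmon sperm DNA, so rely on your own titrations and avoid extending them to intact genomes or chromatin.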